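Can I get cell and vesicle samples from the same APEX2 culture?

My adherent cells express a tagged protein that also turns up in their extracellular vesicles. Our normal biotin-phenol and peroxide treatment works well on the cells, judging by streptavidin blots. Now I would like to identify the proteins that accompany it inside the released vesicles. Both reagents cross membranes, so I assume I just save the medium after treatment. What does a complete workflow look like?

You can use one culture, but take the medium off before adding either reagent, and label the vesicles as a pellet. Otherwise you risk well-labelled cells beside an essentially blank vesicle lane, even with the fusion properly packaged. Spinning the vesicles down after the reaction does not fix that. The proposed explanation is that they are too dilute in medium, though peroxide consumption and radical quenching have not been ruled out.

1. Grow the cells for about 48 hours with vesicle-depleted serum. Collect the medium, and label the monolayer on its own.
2. Remove cells and debris at 300 × g for 10 minutes, followed by 2,000 × g for 20 minutes. Leave out any 10,000 × g spin if larger vesicles interest you.
3. Ultrafilter to roughly a tenth of the volume, then pellet by polymer precipitation.
4. Handle the intact pellet as you would a delicate monolayer, without dislodging it. Cover it with 500 µM biotin-phenol for 30 minutes, then add H2O2 to 1 mM for one minute.
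5. Stop the reaction and wash using 10 mM ascorbate, 5 mM Trolox and 10 mM azide. Keep these in the RIPA buffer for lysis.
6. Probe about 25 µg per lane with streptavidin-HRP. You want a smear well above that from a pellet without peroxide. Also confirm the fusion, Alix and CD81, and the absence of calnexin. A weak fusion band calls for checking pellet loss and scaling up.
7. Enrich on streptavidin beads for mass spectrometry. Most signal should appear in the eluate, with little in the flow-through. Process an unlabelled pellet too, because polymer precipitates contaminants.

Hits suggest shared packaging rather than direct binding, as labelling reaches roughly 20 nm. This advice rests on qualitative blots of one overexpressed fusion in HEK293 cells, so rely on your own controls. Serum-free medium, concentrated suspensions and ultracentrifuged pellets remain untested.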